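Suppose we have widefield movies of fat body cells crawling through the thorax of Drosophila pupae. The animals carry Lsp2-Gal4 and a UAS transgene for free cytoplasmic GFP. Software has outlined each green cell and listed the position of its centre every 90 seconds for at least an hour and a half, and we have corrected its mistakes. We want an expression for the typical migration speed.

Each recorded step is made by a labelled cell, so measured speed equals reporter-free speed times (1 + b), where b is the label's fractional effect. Actin-binding labels can make b matter. In this system Utrophin-GFP does, and so does GMA-GFP despite convincing images and past use, which leaves LifeAct-GFP, with no significant effect, as the preferred actin reporter.

Free GFP has no actin-binding domain, so that contribution to b drops out. The usual formula therefore stands: for n steps, speed = summed step lengths / (n × 1.5 minutes). Average within pupae, then across them.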